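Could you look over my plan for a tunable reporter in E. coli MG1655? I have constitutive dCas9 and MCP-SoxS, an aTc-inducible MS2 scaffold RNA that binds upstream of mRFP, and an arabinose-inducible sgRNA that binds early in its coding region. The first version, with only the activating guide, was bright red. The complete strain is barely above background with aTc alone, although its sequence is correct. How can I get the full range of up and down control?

Start by moving your repressing spacer onto the same MS2 scaffold as your activator, for example b2 with one 3′ hairpin. Keep its binding site, since a downstream guide still represses when it recruits SoxS.

Your arabinose promoter probably leaks. Plain sgRNA seems to win dCas9 over scaffold RNA, so a little can both displace the activator and block mRFP. A shorter spacer is unlikely to rescue a jointly regulated gene, and extra dCas9 is predicted to help only partly and is toxic at high levels.

Next, tighten that promoter, induce moderately and supply enough MCP-SoxS for both guides. Keep the activator about 81 bases upstream of the transcription start.

This explanation rests on modelling, and experience varies among labs, so test it. Measure mRFP with no inducer, aTc, arabinose and both, confirming repression. Repeat with a repressing guide that has no binding site. If arabinose still reduces activation, lower that guide's expression. If activation without arabinose is weak only when the repression site is present, suspect remaining leak.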